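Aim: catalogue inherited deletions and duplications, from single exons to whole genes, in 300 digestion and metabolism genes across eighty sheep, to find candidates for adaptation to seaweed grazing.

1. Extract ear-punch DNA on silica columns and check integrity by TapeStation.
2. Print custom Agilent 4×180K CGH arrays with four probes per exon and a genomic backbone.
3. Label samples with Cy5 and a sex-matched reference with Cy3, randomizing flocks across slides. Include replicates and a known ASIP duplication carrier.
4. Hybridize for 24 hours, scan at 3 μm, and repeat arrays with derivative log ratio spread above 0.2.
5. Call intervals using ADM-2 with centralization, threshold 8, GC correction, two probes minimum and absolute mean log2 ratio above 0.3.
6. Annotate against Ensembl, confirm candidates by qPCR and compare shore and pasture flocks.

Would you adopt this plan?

Let us follow a duplicated exon from the ear punch to the final call. Its copy number will not change while the tissue waits for extraction, and serious degradation would show on the TapeStation. Ear tissue need not express digestive genes, since we are counting inherited DNA. During labelling and hybridization, base composition can bias the signal, but GC correction addresses that, and randomization keeps slide effects from posing as flock differences.

Our exon then competes with reference DNA for four probes. The reference animal may carry variants of its own, but these shift every sheep alike, so flock differences survive. With three copies against two, the exon gives a log2 ratio of 0.58 at best, comfortably passing the 0.3 filter and the two-probe minimum.

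However, it must first be recognized by ADM-2, whose score is roughly the mean ratio multiplied by the square root of the probe count, divided by the noise. At the permitted noise of 0.2, we get roughly 5.8, well below 8. Even at 0.15 we get only about 7.7, and real ratios are usually compressed. A heterozygous deletion of the same exon ideally scores about 10 on the noisier array, while a duplication spanning forty probes scores about 18. We would therefore tend to retain large events and deletions while losing small gains.

Would our checks reveal this? The ASIP duplication spans a whole gene and more, so it could pass while single exons fail. Replicates can agree by missing the same event, and qPCR tests only what has already been called.

I am fairly confident that the plan risks undercounting single-exon duplications, although the extent depends on the noise achieved. I would adopt it with one change: calibrate the ADM-2 threshold against an independently confirmed heterozygous single-exon duplication, expecting a value of roughly 4 to 5. That will admit more false calls, which the planned qPCR can remove before they enter the catalogue.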